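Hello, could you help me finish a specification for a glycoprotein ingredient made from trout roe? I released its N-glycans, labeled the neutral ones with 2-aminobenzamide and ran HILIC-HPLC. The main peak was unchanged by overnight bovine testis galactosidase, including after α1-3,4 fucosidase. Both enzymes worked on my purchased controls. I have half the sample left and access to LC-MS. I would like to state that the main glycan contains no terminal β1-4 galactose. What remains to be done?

Hold that statement and write "resistant, unresolved." Zebrafish egg antennae can terminate in galactose bonded β1-4 to galactose, which withstands your galactosidase and shelters fucose from your fucosidase. Ordinary controls miss this. Your digests cannot tell whether trout does likewise.

Use the remaining sample for LC-MS, looking for hexoses beyond three core mannoses and one galactose per antenna. Locate any extras by MS/MS. Confirm their linkage with authentic standards or a β1-4-specific galactosidase demonstrated to remove this cap. Claim absence only if those results rule out terminal β1-4 galactose.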